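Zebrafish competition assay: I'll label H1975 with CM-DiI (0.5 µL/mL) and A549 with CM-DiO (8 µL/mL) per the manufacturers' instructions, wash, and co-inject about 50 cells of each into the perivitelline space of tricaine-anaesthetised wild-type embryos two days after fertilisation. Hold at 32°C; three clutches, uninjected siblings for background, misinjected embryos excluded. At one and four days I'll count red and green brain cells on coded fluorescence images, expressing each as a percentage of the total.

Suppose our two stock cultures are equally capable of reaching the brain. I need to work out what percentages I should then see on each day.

Let's start with what these dyes rely on. They are established tracers for animal cell membranes, and they need cells that tolerate labelling, divide only a few times, and remain optically accessible. Washed human tumour cells, held for four days at 32°C in a small larva, fit reasonably well.

Could one dye hinder travel to the brain? The sixteenfold volume difference catches our eye, but volumes of different stocks don't measure membrane loading, and DiO generally needs more to stain comparably. Both are related carbocyanines, usually well tolerated at recommended doses. To turn 50:50 into 60:40, one would have to cut arrival by a third relative to the other. That is much more than we would expect after routine labelling and washing.

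Could we instead miss green cells? Larvae have green autofluorescence, and division dilutes the label. However, the worst background is in the yolk, and our uninjected siblings show what to discount in the head. Roughly one or two divisions should leave well-stained cells detectable. Because we count cells, unequal brightness matters only when they fall below detection, so any red advantage should be modest and mainly late.

We should therefore expect about 50% red and 50% green on both day one and day four, following the actual injected ratio, even if total numbers change. Individual embryos will scatter widely because few cells reach each brain, so the expectation applies to the combined counts. A dye swap would be a useful confirmation if a consistent imbalance appeared.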